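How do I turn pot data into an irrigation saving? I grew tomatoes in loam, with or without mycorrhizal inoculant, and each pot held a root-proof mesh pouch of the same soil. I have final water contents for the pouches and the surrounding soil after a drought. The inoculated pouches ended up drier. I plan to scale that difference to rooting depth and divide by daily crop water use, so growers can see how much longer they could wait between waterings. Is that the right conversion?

Best answer: That figure could promise growers extra days that do not exist. Mesh can interrupt water flow in drying loam, trapping water in control pouches, while hyphae apparently reconnect it. Uninoculated tomatoes in a field might get that water anyway.

Before scaling, find out what a pouch would hold without its mesh:

1. Make replicate 5 cm fungus-free cores at pot density, with and without a horizontal mesh at 2.5 cm.
2. Saturate them, then let the surface evaporate. Weigh twice daily and log tensiometers at depths of 1.25 and 3.75 cm.
3. Using a retention curve, express your surrounding-soil moisture as potential. Find where the shallow sensor reached it, noting any extrapolation.
4. Convert the accompanying deep readings to moisture for both core types.

Control pouches should resemble the mesh cores. If inoculated pouches resemble the plain cores, allowing for scatter, geometry and drying speed, you have detected no extra depletion to scale up.

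The evidence for this effect is narrow, and mesh can also conceal benefits from changed soil structure. Check those by measuring retention and conductivity in intact, mesh-free cores from both treatments, comparing at equal moisture and at equal potential.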